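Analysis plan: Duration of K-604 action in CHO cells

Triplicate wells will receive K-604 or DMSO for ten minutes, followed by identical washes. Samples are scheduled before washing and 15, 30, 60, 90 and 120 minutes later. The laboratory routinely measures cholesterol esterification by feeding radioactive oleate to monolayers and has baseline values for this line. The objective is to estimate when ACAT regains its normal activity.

Monolayer labeling will not define recovery, because even minutes of inhibition leave enough cholesterol beside ACAT to push esterification above control.

We will instead reconstitute CHAPS lysates in phosphatidylcholine/taurocholate micelles prepared with 1.8 mM cholesterol, giving every sample the same excess. After ten minutes at 37°C with radiolabeled oleoyl-CoA, cholesteryl ester will be isolated by TLC and counted. Activity equals (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein), reported relative to time-matched DMSO. K-604 inhibition survives this handling, which the prewash samples must confirm.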